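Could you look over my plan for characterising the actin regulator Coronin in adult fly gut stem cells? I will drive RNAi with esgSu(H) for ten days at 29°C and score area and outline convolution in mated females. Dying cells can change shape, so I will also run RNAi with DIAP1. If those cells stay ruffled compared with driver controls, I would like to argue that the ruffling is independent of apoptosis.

Your shape score tracks cell size, and your inhibitor can change size. Larger intestinal stem cells have more convoluted outlines with or without DIAP1, and DIAP1 on its own enlarges them. That is known for one line with your driver and conditions in the posterior midgut, so do not count on your stock being neutral. A size shift could look like lasting ruffling, or even like rescue.

Above all, add flies expressing your DIAP1 line under esgSu(H) with no RNAi. Give them the same ages, ten-day induction and imaging sessions as the others. See whether they have proportionally more large cells than driver controls, and use them as the reference for RNAi plus DIAP1. Equal enlargement in those two groups leaves the size question open.

For ruffling, you can compare cells of similar area across genotypes. Show the unfiltered data too, since choosing by area may cut out part of Coronin's effect. If knockdown cells keep their ruffling under DIAP1 and exceed comparably sized DIAP1-only cells, argue that apoptosis is unlikely to be its main cause.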